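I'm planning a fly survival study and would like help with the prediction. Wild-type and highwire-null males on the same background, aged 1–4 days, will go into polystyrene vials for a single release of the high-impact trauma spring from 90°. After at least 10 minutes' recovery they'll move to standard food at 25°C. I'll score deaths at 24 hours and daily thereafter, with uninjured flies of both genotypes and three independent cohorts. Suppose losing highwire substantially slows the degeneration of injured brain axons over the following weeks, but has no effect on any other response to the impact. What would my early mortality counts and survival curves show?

At the moment of impact, a fly strikes the vial wall with its head, thorax or abdomen. It may lie incapacitated for seconds to minutes, and usually rights itself during the recovery period. Ten minutes without food costs it little, and waking before transfer keeps it from sticking to the medium. Over the next hours it either restores its barriers and fluid balance or dies. A survivor then carries its damaged axons into the following weeks, when the proposed protection operates.

Because the whole body is struck, gut leakage could account for a substantial share of first-day deaths, so these cannot be labelled brain deaths. To distort the genotype comparison, however, that damage would have to differ between genotypes, which the premise excludes. It could mask a later benefit if it killed most flies, but a single strike should spare the large majority of young males.

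Highwire loss also alters synaptic development and could change baseline lifespan. The uninjured groups handle this by allowing each genotype's injury cost to be measured against its own baseline.

The 24-hour counts should therefore show a small, similar excess of deaths in both injured groups. Among survivors, the curves should initially track together and then separate over weeks, with injured wild types falling further below their uninjured controls than injured nulls do. The size of that gap depends on how much axon degeneration limits lifespan, and may be modest after one strike. The expected result is partial protection of later survival, with early mortality unchanged.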